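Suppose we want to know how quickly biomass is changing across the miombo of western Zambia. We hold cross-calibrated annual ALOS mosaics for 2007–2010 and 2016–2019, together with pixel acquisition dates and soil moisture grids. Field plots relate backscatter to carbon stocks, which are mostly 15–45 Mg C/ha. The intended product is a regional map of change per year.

In decibels, observation = vegetation + moisture effect + provider adjustment. The last two terms form a path offset that need not track moisture, so moisture regression can leave stripes.

Subtracting years gives real change + late offset − early offset. Because real change over broad areas is small, an unusual offset makes its path stand out in most pairs containing that year.

Therefore, calculate annual change for all 16 early–late pairs and mask path combinations that are local outliers. Composite each period as Σ(w × power) / Σw, where w counts each year's surviving pairs at that pixel. Convert to biomass, subtract and annualise.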